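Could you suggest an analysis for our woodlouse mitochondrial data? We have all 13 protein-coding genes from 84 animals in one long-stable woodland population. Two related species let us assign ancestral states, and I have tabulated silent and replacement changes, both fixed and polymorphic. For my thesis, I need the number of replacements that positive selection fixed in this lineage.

The main decision is whether to retain nearly fixed variants. Mitochondrial genes are inherited together, so sweeps can carry slightly deleterious replacements to fixation. The customary 15–75% window misses their high-frequency trace and tends to exaggerate adaptation.

1. Bin derived polymorphisms as low (under 15%), medium (15–75%) or high (over 75%, unfixed).
2. Per bin, calculate R = replacement count/(silent count + 1). Average i × (variants carried by i animals) over every i, including empty ones, giving WA for replacements and WS for silent changes.
3. Compute D1 = R(low) − R(medium), D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all). Resample animals for intervals.
4. Calculate a = fixed replacements − fixed silent changes × R, for medium alone and medium plus high. Report both with counts.

Prefer medium plus high when D1 is clearly positive and the medium estimate is positive. Prefer medium under clonal interference (D1 near zero, D2 negative, D3 positive). If D2 is strongly negative and D3 is not positive, background selection may depress both, so consider asymptotic McDonald–Kreitman extrapolation.

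These rules come from simulations and give only directions of bias.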